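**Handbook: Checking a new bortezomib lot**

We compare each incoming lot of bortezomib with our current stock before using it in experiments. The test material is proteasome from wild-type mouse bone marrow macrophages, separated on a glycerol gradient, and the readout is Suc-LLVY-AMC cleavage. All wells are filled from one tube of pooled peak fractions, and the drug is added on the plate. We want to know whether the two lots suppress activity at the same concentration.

PA28 and LMP7 blots are needed when samples might differ in those proteins, because cleavage can miss the loss of either. Results on that point vary among labs, so such work needs local knockout controls. Here, every well receives the same proteasomes, so reduced cleavage can be read directly as inhibition.

1. Prepare matching dilution series of both lots in triplicate. Keep DMSO constant so that solvent effects cancel.
2. Include vehicle wells to define full activity, and wells without proteasome to measure background.
3. Preincubate both series for the same time, because bortezomib binding takes time to settle.
4. Add about 100 μM substrate and read for 30 minutes at 37°C. Use the linear part of each trace so that its slope represents the rate.
5. Calculate remaining activity as (drug rate − blank rate)/(vehicle rate − blank rate), which puts both lots on one scale.
6. Fit each curve, and accept the new lot if its IC50 matches the old one within normal assay variation. No composition blots are required.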